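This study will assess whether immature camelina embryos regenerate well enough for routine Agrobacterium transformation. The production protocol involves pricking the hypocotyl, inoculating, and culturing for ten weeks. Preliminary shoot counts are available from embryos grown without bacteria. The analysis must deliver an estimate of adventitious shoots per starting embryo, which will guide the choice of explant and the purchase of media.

The primary estimate will come from embryos both pricked and inoculated, grown without selection. Uninoculated counts will not serve as a ceiling, because inoculation can more than double shoot formation after pricking despite having no effect alone.

We will run all four combinations, each in at least three dishes of 20 embryos. Using dishes as replicates, we will estimate the interaction as (combined − pricked only) − (inoculated only − untreated). Because evidence for stimulation is preliminary and its cause unresolved, pricked, mock-inoculated dishes will also be included. Projected demand will equal embryo number multiplied by combined-treatment yield.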